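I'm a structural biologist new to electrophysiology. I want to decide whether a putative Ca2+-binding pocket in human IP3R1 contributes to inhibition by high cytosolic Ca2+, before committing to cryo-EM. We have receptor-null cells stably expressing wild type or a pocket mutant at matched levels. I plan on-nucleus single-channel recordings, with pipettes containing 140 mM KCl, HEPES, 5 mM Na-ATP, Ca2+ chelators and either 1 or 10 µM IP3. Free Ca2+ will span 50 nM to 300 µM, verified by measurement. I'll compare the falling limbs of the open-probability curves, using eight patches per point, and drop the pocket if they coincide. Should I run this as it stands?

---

I would ordinarily expect a mutant that weakens an inhibitory site to shift the falling limb to higher Ca2+. The null background excludes mixing with native subunits, and measuring free Ca2+ deals with buffering by ATP. Eight patches per point should reveal a large shift, though switching between gating modes could obscure a small one.

Could the curves coincide even though the pocket matters? High IP3 makes the receptor less susceptible to Ca2+ inhibition, but two concentrations give some protection against that. At 300 µM Ca2+, much of the ATP will be complexed, yet free ATP should remain around a millimolar or more, so I doubt its depletion would create a false falling limb.

That leaves me noticing that every recording has abundant ATP. It is an allosteric activator of IP3R1 that changes both open probability and Ca2+ dependence, and 5 mM without Mg2+ supplies far more free ATP than cytosol does. Together with micromolar IP3, it pushes the channel strongly towards its active mode. If the pocket modestly favours an inhibited state, that drive could hide its contribution until other Ca2+ sites close both channels alike. Neither IP3 concentration tests this. Coincident curves would argue against an indispensable inhibitory sensor, but the question is whether the pocket contributes at all.

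I can't say masking is more likely than not, but it is plausible enough to make the rule for dropping the pocket unsafe. I would add one condition before running this: compare both constructs across the peak and falling limb at subsaturating ATP, around 0.1 mM, with 1 µM IP3 and free Ca2+ remeasured in those solutions. I would drop the pocket only if the curves coincide there too.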